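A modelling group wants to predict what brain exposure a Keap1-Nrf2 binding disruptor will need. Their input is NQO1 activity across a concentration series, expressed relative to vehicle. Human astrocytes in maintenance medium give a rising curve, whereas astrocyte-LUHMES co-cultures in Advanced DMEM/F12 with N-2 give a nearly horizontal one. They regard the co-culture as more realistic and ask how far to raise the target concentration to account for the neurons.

Compare the vehicle baselines across media before adjusting any concentration. The reason follows from how the ratios arise.

Let V be basal activity in maintenance medium and C the ceiling, so maximal induction is C / V. If another medium multiplies the baseline by B and the ceiling stays fixed, induction becomes F = C / (B × V), or maintenance F divided by B. As B approaches C / V, F approaches 1 at every dose. Advanced DMEM/F12-based medium can raise astrocytic Nrf2 this far, and the rise needs no neurons. The flat curve may therefore say nothing about potency, however often it is replicated.

Measure B and F in astrocytes alone, at matched density and timing, in maintenance medium, the co-culture medium and Neurobasal/B-27. Use vehicle and 40 µM dimethyl fumarate for about 30 hours, keeping readings linear. Check that Nrf2 siRNA, unlike control siRNA, abolishes any baseline rise.

If saturation appears, change the base, trying Neurobasal/B-27 first. Its support is slim and comes from monocultures, so verify differentiation and induction in co-culture. Then repeat the concentration series and model that curve.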